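Once a chelator has mopped up enough iron to stop background growth, a bacteriologist expects growth on the iron-carrying protein transferrin to require its receptor. Yet receptor mutants can thrive there, probably because some iron comes loose and enters through another transporter. More chelator reveals the requirement. In general, a component can look expendable under conditions that let something else deliver the same result.

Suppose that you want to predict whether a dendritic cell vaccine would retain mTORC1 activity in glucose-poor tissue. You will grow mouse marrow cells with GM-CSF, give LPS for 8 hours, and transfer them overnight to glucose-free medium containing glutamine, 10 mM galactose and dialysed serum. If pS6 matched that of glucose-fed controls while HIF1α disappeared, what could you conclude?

Notice that one input is withdrawn, and the readout cannot say what is sustaining it. If a different process takes over, the withdrawal will seem harmless. Match the parts:

| Role | Iron plate | Dendritic cells |
|---|---|---|
| Route removed | Receptor | Glucose-fed glycolysis |
| Permissive condition | Little chelator | Galactose |
| Alternative | Probably another transporter | Increased respiration |
| Preserved result | Growth | mTORC1 activity |

Respiration keeps the energy sensor AMPK from inhibiting mTORC1, so you would overestimate the vaccine's tolerance of scarcity. The missing HIF1α doesn't show that mTORC1 is off, since that protein has an additional, unexplained need for glucose.

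You could conclude only that mTORC1 stays active in galactose, which is a different state from glucose shortage. Whereas the plate is corrected by adding more of something, this experiment is corrected by leaving something out. Omit galactose and titrate glucose down from 10 mM, including 2 mM and below. After about 20 hours, check viability and blot pS6 and the AMPK target pACC beside a 20 nM rapamycin control. Expect pS6 to fall as pACC rises.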